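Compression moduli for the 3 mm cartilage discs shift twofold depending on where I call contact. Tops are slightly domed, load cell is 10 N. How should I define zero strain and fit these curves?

Define zero strain at a fixed tare load, and fit beyond the region where the dome is flattening. A 3 mm disc has an area of 7.1 mm², so start with 0.02 to 0.05 N (3 to 7 kPa) for native cartilage, or about 0.005 N for soft engineered tissue. Hold for five minutes and take the platen gap as the thickness.

Zero the cell with the platen submerged and record its noise. The tare should be at least five times that, or you need a 1 N cell.

For existing curves, apply one force threshold throughout and fit stress against strain over a fixed window, typically 10 to 20%, with a free intercept. If there is a clear linear region, extrapolating it to zero load is a good alternative for defining contact. Shift the threshold by half either way, and if the modulus moves more than about 10 to 15%, report that sensitivity and the values as apparent moduli.

Next time, photograph each disc side on. If the dome exceeds about 5% of thickness, trim it parallel, unless the surface layer matters to your question. For an equilibrium modulus, apply four 5% steps, let each relax to a plateau (often 15 to 30 minutes), and fit the last three endpoints. Subtract frame compliance, measured platen against platen.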